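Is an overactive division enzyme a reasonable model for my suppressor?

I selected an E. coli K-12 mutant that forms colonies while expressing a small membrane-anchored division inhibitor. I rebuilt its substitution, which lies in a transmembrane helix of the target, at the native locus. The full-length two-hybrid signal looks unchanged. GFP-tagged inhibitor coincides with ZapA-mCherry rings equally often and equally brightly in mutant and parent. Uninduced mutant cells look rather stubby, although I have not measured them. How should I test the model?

Go ahead and test activation, starting with proper length measurements in cells lacking the inhibitor.

The time to distrust this model is when unchanged full-length two-hybrid colour is the only evidence that the inhibitor still engages its target. A helix substitution can abolish septal recruitment without visibly changing that colour, and you would then need imaging and a binding test with only the localizing segment. Your inhibitor reaches the rings normally in a native-locus mutant, so failed recruitment does not explain the resistance. You can skip the truncations.

1. Use the parent and rebuilt mutant without the inhibitor construct. Leaky expression could lengthen the sensitive parent and make the mutant seem short.
2. Grow at least three independent cultures of each in the same medium and at the same temperature. Sample at matched density in steady exponential growth, since cells shorten as they approach stationary phase.
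3. Record doubling times. A strain can be small because it grows poorly.
4. Measure length and width with identical segmentation settings and one rule for when a dividing cell counts as two. Compare culture means, treating each culture as a replicate.
5. Blot for the target, to separate having more enzyme from having a more active enzyme.
6. Seek independent support. Follow ring formation and constriction by time-lapse microscopy, or ask whether the allele rescues a partial defect in another division protein. Include a known activating allele if you have one.

Shorter cells at a normal growth rate, together with earlier or faster constriction or rescue of a division defect, would support activation. Activating mutations are an established route to this kind of resistance. If length and division behaviour turn out to be normal, investigate tolerance of the recruited inhibitor instead. Neither outcome would by itself tell you how the inhibitor blocks the wild-type enzyme.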